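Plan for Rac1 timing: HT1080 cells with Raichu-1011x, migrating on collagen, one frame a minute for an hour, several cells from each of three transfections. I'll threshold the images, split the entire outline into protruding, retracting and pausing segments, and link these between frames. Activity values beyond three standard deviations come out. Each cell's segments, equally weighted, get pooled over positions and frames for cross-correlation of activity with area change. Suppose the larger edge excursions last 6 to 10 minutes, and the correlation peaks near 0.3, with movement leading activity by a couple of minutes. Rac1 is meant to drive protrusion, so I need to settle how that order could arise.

It helps to start with what you are correlating. Area change is a rate, so it peaks when the edge advances fastest, before it reaches full extension. If Rac1 activity builds as a protrusion grows and is highest near full extension, it will trail area change by about a quarter of a cycle. Taking 6 to 10 minutes as a full out-and-back excursion, that is roughly 1.5 to 2.5 minutes, which matches your lag.

The reporter could add delay, because it has to be loaded with GTP and switched off again. To explain the whole lag, though, it would need to trail native Rac1 by about two minutes. Seconds to tens of seconds is a more plausible rough estimate for a membrane-anchored probe, so I would expect it to shift the peak only modestly.

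The dim, thin edge could also bias the ratio through background subtraction or channel misregistration. Errors from movement between channel exposures should appear mainly at zero lag. A thickness-dependent error could follow extension, but it would need to rival the real FRET change, which is unlikely with well-subtracted signal comfortably above background. Checking that the lag survives a stricter threshold is an easy way to confirm this.

I would accept the order as real and compatible with Rac1 driving protrusion. Most likely, the edge starts advancing on existing or rising Rac1 activity, and new actin and collagen adhesions then recruit exchange factors that raise it further. Activity peaks as membrane tension and contraction are already slowing the edge. A correlation of 0.3 describes a modest average relationship around the outline, and its peak does not identify the initiating event. Correlating activity with edge displacement should move the peak towards zero lag, while testing causation would need acute Rac1 activation or inhibition.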